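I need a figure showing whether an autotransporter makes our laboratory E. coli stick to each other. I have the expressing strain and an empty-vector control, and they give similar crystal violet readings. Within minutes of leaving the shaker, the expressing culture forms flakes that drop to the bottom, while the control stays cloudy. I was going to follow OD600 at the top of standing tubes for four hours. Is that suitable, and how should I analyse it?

Yes, use the standing tubes. Settling can mislead when cultures remain dispersed, because attachments that need close contact may never get a chance to form. That is when you would pack the cells by centrifugation and time the breakup of the intact pellet. Your cells already form sinking flakes unaided, so settling will capture the effect.

1. Grow both strains to late exponential phase with the same medium and induction conditions.
2. Mix each culture evenly and adjust it to a common OD600, such as 0.5. Take the density sample immediately, and break up its flakes before reading, since clumps distort optical density.
3. Put equal volumes into identical tubes. Mix them in the same way, take a starting sample and stand them upright at one temperature.
4. Withdraw small samples from a fixed depth just below the surface, without shaking the tubes. Your flakes fall quickly, so try 5, 10, 20, 30 and 60 minutes, then hourly up to four hours.
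5. Calculate the percentage remaining in suspension as 100 × OD at that time ÷ starting OD.
6. At the end, disperse the sediment thoroughly and read the total OD, to check that lysis or unequal growth does not explain the clearing. Look under a microscope too, to confirm that the flakes are clusters of cells.
7. Perform at least three independent experiments. Plot each curve, calculate its area by the trapezoid rule and compare strains by one-way ANOVA, using one area per strain per experiment.

If the curves bear out what you see, write that expression promoted aggregation of suspended cells under these conditions. That does not by itself show that the protein binds directly to neighbouring cells, or that this is its natural job.

Present the crystal violet result separately. It depends on attachment to the well, so similar staining is quite compatible with strong clumping in liquid.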